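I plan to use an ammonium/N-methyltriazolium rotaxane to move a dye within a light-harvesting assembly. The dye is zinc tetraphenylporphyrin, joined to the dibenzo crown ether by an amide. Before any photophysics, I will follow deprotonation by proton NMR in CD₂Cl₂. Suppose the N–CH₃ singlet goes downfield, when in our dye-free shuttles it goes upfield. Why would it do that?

**Best answer:** Downfield is the normal direction with that crown. Expect roughly half a ppm from a working shuttle. The reversal depends on the porphyrin substituent and disappears without it.

How the substituent does this is unsettled. One proposal, based largely on calculations, is that the protonated molecule folds so that the porphyrin shields the empty triazolium. Shuttling would break that contact and release the methyl downfield. It could also be that the arriving ring brings the porphyrin edge or the linker near enough to deshield the methyl. Both predict the same direction, so your singlet cannot choose between them.

To find the ring, take spectra before base, after base and after adding acid back. With base, the triazolium C–H should move about 1.5 ppm downfield, its neighbouring CH₂ about 0.7 ppm downfield, and the CH₂ groups beside the ammonium about 1.2 ppm upfield. These respond mainly to charge and hydrogen bonding, and they behave normally with your dye attached. If all three move that way and roughly return with acid, go on to the photophysics.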